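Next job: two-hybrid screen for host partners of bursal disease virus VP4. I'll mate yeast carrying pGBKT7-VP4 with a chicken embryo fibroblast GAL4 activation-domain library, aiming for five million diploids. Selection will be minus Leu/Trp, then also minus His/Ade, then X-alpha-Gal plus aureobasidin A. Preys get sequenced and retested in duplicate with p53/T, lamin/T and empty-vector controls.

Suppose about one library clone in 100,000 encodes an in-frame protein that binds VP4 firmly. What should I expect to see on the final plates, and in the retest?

Five million diploids at one binder per 100,000 clones gives about 50 independent diploids carrying a true partner. The stated frequency already accounts for reading frame, so no further reduction is needed for that. Some will be lost through poor expression, folding or plating, and several may carry the same gene.

The main risk is that the VP4 fusion activates the reporters alone. If it did so strongly, nearly every diploid would grow, burying those 50 under a lawn. However, VP4 is a viral protease, with no particular reason here to expect it to act as an activation domain in yeast. Slight HIS3 leakiness would not be enough, because survivors must also satisfy adenine selection, resist aureobasidin A and turn blue. Bait paired with empty prey vector tests this directly, and that planned control is worth running before the large mating.

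Protease activity raises a second possibility, that VP4 cuts its own fusion or the prey. This would need to remove most of the functional hybrid to defeat the screen. VP4 recognises particular sites in its polyprotein, so wholesale destruction of unrelated proteins is unlikely, and a blot for the bait's Myc tag can confirm an intact fusion.

The final plates should therefore show discrete blue, resistant colonies numbering in the tens, with roughly 50 true positives as the ideal yield, plus some false positives. Amplification between selection steps could raise the count by producing siblings. Sequencing should collapse the hits into fewer genes. On retest, genuine preys should grow and turn blue with VP4 but not with empty bait vector, while self-activating preys will score with both and be discarded. The p53/T pair should be positive, and lamin/T and VP4 with empty prey vector should grow only on minus Leu/Trp. The surviving preys are candidates for confirmation in chicken cells.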